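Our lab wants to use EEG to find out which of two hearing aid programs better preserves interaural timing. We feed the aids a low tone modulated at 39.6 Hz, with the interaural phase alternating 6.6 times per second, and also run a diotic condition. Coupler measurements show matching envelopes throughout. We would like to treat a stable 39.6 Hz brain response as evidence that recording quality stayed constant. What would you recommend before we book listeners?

I would double the modulation rate to 79.2 Hz while leaving the switching alone. At present, your quality marker shares a frequency with the sixth harmonic of the switching response. A program that preserves timing well could therefore change the marker, and its success would look like a recording difference. You might anticipate a decrease, since a lone phase change suppresses responses near 40 Hz, but repeated regular switches tend to give a slight increase. Near 80 Hz, the harmonics are generally too faint to matter much.

Recheck the envelopes in the coupler at the new rate. For each program, mix in diotic trials with jumps of the same size in both ears. Analyze whole switching cycles, and average spectra as complex values.

The harmonic explanation is still tentative, and aided listeners may behave differently, so run a pilot. Examine 72.6 and 85.8 Hz in both conditions. Should switching produce peaks there as big as any amplitude gap at 79.2 Hz, read envelope encoding from diotic trials and compare quality using artifact rates and nonharmonic bins.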